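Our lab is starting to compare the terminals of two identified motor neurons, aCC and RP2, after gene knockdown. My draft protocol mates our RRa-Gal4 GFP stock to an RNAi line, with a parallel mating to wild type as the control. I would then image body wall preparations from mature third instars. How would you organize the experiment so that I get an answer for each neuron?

Organize it around driver copy number. Both proposed matings give heterozygotes, in which you should expect GFP at aCC's muscle 1 terminal and little else. RP2 generally becomes visible, on muscles 2, 9 and 10, when the driver-GFP chromosome is homozygous. As drafted, the experiment could miss a real RP2 requirement.

To study both cells, put the driver in both parents. For a hairpin on II, use double balancers to make a stock homozygous for hairpin and driver. For one on III, recombine it onto the driver chromosome through females and check every transgene. Mate either product to driver homozygotes, rejecting balancer larvae by Tubby or fluorescence. Your controls also need two copies, so drop the wild-type outcross.

This pattern has not held uniformly across labs. Before committing, stain your final genotype for GFP and HRP under the intended rearing conditions and note how often each muscle has a labeled ending. Then establish knockdown in each cell and score only the boutons belonging to it.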